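Aminooxyacetate is meant to shut down an enzyme that produces hydrogen sulfide. Yet bacterial cultures given it can release more gas, probably because related enzymes that use up sulfide depend on the same cofactor and are inhibited too.

Potassium iodide is meant to clear hydrogen peroxide from plant tissue. Given repeatedly to Arabidopsis buds, it also raises the petals' superoxide signal, by an unknown mechanism, so altered cell shapes could reflect either oxidant. In both cases, a reagent's stated job is an incomplete account of its effects.

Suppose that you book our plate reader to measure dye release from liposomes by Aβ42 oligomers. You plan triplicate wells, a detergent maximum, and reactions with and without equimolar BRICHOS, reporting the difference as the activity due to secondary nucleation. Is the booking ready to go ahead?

Here too, one reagent may move the signal in two ways, by preventing oligomers and by disabling them. In single-vesicle calcium assays, BRICHOS neutralises a potent, mainly primary population, while the weaker secondary product partly persists. We suspect that your difference would likewise be too large, and bulk wells would hide the two populations.

Read any suppression exceeding the kinetic effect as possible neutralisation, and test BRICHOS on preformed aggregates. Book the single-vesicle microscope as well, to resolve populations by event size. Assign each from its timing against fibril mass, its yield with 2% seeds, and its response to a chemically different inhibitor.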